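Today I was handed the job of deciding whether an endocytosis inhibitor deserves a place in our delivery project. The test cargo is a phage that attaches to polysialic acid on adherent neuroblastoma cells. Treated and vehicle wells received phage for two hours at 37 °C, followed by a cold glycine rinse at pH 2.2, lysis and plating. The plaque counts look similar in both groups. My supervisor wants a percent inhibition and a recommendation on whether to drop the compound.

I cannot judge the compound yet. Acid can injure cells while leaving this phage attached, and those leftovers could hide real inhibition. Proteases would inactivate only some of them. I will repeat the experiment, competing surface phage off with three five-minute incubations in fresh medium containing 1 mg/mL polysialic acid at 37 °C, then washing thoroughly. Each group gets matched wells handled identically except for lysis. Uptake is lysed minus unlysed PFU, provided the unlysed share is small. Only then will I calculate inhibition as 100 × (1 − treated uptake/vehicle uptake).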